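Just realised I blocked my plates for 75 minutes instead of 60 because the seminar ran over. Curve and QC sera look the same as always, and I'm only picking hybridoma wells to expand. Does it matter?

No, it doesn't matter. Blocking has largely levelled off by an hour, and anything from one to two hours is routine. Your normal curve and QC sera confirm that the assay behaved, so note the 75 minutes in your records and pick your wells as usual.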